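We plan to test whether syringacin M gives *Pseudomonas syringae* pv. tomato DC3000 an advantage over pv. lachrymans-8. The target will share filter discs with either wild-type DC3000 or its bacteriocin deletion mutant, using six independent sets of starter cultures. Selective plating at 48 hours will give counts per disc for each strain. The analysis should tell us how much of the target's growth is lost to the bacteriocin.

Equal target counts on continuously moist discs would invite the false conclusion that syringacin M cannot affect this competition. In this pair, suppression appears after drying and regrowth, so our primary comparison will use dried discs.

We will spot 5 µL of each 1:1 mixture (OD600 0.01) onto discs on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, half will spend 4 hours off the agar at room temperature and 32.5% relative humidity. All discs will then grow on fresh overlaid plates until hour 48.

For each replicate and treatment, we will calculate:

Suppression = log₁₀(target count with mutant) − log₁₀(target count with wild type).

We will report the mean and its confidence interval, and verify that wild type and mutant rebound similarly. Drying kills cells by itself, so a simple comparison of dried with undried counts cannot measure bacteriocin activity.

Improved protein release is the likely mechanism, but these counts will not test it. We will base our conclusion on suppression after regrowth and report undried values alongside it.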